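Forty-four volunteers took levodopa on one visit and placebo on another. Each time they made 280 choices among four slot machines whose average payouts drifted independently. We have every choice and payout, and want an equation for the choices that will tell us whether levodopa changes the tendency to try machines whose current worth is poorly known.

Start with what produces a choice. Payouts drift and are noisy, so the player needs running estimates μ_i, which a Kalman filter supplies.

Knowledge goes stale while the player is elsewhere. Represent this by U_i, the number of distinct other machines played since i. This count can fit as well as Kalman uncertainty, though evidence that it fits better is thin, so cross-validate both.

Each choice also leaves an urge to repeat it, whatever it paid. If a fraction α fades per trial, a choice k trials back carries weight α(1 − α)^(k−1). Summing over history, from zero each session, gives

H_i ← H_i + α(1[i chosen] − H_i).

Combining the three influences through a softmax, using pre-choice values, gives

P(i) ∝ exp[β(μ_i + φU_i + ρH_i)].

The customary previous-choice bonus forces α = 1. Older repetition must then be absorbed elsewhere, and since high H accompanies low U, it drags φ downward. If levodopa weakens repetition, that drag eases and can cancel a real fall in exploration.

Therefore estimate hierarchical drug shifts on β, φ, ρ and logit α together, and read the answer from φ's shift.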